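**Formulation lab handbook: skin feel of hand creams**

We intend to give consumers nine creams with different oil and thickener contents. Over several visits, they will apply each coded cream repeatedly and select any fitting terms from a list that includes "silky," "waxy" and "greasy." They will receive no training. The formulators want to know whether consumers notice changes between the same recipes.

1. Make a cream-by-term table of selection proportions, x, for each consumer. Separate tables preserve each person's pattern.
2. Correlate the tables between consumers as a reference. Alone, this could miss agreement: if one person goes from "silky" to "greasy" where another goes from "light" to "waxy," the change falls in different columns. Removing each term's average leaves it there.
3. Compute d(a,b) = √Σₖ(x(a,k) − x(b,k))² within each consumer, for creams a and b over terms k. This measures how much the description moves, regardless of the terms involved.
4. Take Pearson's r between consumers over the 36 unique distances. Leave out self-distances, which agree automatically.
5. Recompute both kinds of correlation with shuffled cream labels, overall and within clusters of similar creams. The advantage of distances is known for electrically evoked touch but has not been established for natural touch.
6. If neither beats chance, examine split-half reliability, since inconsistent answers can resemble disagreement. If both beat chance and do equally well, use either.
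7. If distances beat terms and chance within clusters, report shared fine structure. If they win only overall, tell the formulators that consumers share a broad division between recipes.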